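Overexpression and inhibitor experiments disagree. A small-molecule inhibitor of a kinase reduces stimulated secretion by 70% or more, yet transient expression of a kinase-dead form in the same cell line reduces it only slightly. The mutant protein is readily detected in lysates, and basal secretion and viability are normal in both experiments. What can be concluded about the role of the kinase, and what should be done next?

The kinase's role is still open, but the weak mutant effect is little evidence against it. My first suspect is transfection efficiency: if 20% of cells express the mutant, even complete inhibition in those cells lowers total secretion by only about 20%. A strong band doesn't tell you how many cells express it.

Next, the mutant may not act as a dominant negative, because it has to displace the endogenous kinase from its partners or substrates. Alternatively, the inhibitor may block secretion through another target, which normal viability doesn't exclude.

First, stain for the mutant and count positive cells. If they are a minority, sort them or cotransfect a reporter of regulated secretion, such as growth hormone in neuroendocrine cells, using about threefold more mutant plasmid than reporter. If you are electroporating RBL-2H3 cells with a neomycin-resistance plasmid, 0.6 mg/ml G418 from 24 to 48 hours can enrich transfectants enough to reveal a diluted effect. Select controls identically and recount positive cells, since enrichment may vary and one day may not work in other lines.

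Include empty vector and wild-type controls, and check phosphorylation of a known substrate in the expressing cells. If that persists, the mutant isn't blocking the kinase. If it disappears while secretion continues, suspect the drug.

Alongside this, test a structurally unrelated inhibitor and see whether secretion and substrate phosphorylation fall over the same doses. If doubt remains, knock out or deplete the kinase and rescue with wild-type or kinase-dead protein. Restoring secretion in the drug's presence with an inhibitor-resistant kinase would be the strongest evidence that its effect is on target.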